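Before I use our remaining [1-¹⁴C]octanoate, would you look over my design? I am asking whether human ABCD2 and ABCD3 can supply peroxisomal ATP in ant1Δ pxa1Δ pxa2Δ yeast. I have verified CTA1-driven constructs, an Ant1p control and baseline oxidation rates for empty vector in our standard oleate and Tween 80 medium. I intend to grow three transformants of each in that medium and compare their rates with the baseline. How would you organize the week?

Make one essential change: grow the main cultures on ethanol. Both transporters readily accept the oleoyl-CoA made from oleate, which apparently crowds out ATP. You could get two false negatives beside a healthy Ant1p control. Ethanol-grown yeast have adequate oxidation capacity, but you will need a new vector baseline.

On Monday, start selective 0.5% glucose precultures and give them at least 24 hours.

On Tuesday, inoculate medium containing 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and your supplements. Add neither oleate nor its ester Tween 80. Grow overnight at 28°C.

On Wednesday, incubate washed cells at an OD600 of 0.1 in saline with 50 mM MES (pH 6) and 10 µM tracer, sealed, for one hour at 28°C. Add perchloric acid and collect CO₂ in NaOH overnight.

On Thursday, sum labelled CO₂ and acid-soluble products per cell per hour, and compare with vector.

Only oxidation data support ATP uptake by these two proteins, so follow up positives with a peroxisomal ATP sensor.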